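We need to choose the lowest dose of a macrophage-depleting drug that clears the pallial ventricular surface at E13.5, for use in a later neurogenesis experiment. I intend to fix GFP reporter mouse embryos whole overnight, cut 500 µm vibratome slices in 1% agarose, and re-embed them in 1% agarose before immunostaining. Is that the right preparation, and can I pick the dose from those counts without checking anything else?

Yes, it is the right preparation. In the E13.5 pallium, those steps together keep surface macrophage density and position close to life. Slide-mounted cryosections undercount the cells and could make an inadequate dose look sufficient. Keep every step, and count by the reporter, because the match to living tissue has been shown in a reporter line and is not established for Iba1.

You do still need two quick checks of your own execution. First, take a few untreated slices once the second gel has set, count surface cells by native fluorescence, and revisit those fields after staining. Second, confirm that the antibodies label the full depth you count, so that unstained cells are not scored as depleted. Only a live comparison would expose an even loss before the first count, so add one if you can when using a line that has never had it.

If controls are patchy or lose cells, correct the dissection, fixation, cutting or gel. If they are evenly covered, stable and well labelled, trust the slices and choose the lowest dose that clears the surface.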